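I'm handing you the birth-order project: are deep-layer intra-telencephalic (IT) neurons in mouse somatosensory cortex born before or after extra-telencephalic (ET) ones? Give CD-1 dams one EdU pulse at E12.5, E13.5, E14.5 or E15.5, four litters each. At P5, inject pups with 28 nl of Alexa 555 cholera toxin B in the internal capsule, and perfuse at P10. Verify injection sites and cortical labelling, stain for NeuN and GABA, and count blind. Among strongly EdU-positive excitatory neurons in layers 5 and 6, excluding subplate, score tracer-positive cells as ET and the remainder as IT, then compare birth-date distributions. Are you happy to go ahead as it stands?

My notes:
Starting with the birth dating, EdU dilutes in progenitors that keep dividing, but counting only strongly labelled nuclei deals with that. Daily pulses will miss some cohorts, and the earliest layer 6 cells precede E12.5, though four time points should still show a useful shift between classes. I'll treat litters as the replicates.

Is P5 too early for tracing? Corticothalamic and subcerebral axons have passed through the internal capsule by then, and five days is ample for transport. Later pruning of spinal branches won't matter at that level. Spill into the striatum could label IT collaterals, but the injection-site check is there to catch it.

The word I keep returning to is "remainder". Retrograde tracing shows that a labelled cell projects to the injection site. Calling an unlabelled cell IT requires nearly every ET neuron in the counted area to have taken up tracer. Here 28 nl is going into a broad, topographically ordered tract, and intact passing axons take up cholera toxin B unevenly. A well-placed injection with bright cortical labelling could still miss a large share. NeuN and GABA won't help, because the missed cells are excitatory neurons too.

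Those errors would also have a direction. Layer 6 is full of early-born corticothalamic neurons, and each one missed becomes an apparently early IT cell. If the injection favours layer 5 axons, the ET group is simultaneously skewed later. That could erase or even reverse the order, and blind counting across more litters would simply reproduce it. I don't know the actual labelling efficiency, but I am quite sure we cannot assume it is complete.

So I won't start as written. I'll add Alexa 647 cholera toxin B in the contralateral somatosensory cortex during the same surgery, keep EdU in a separate channel, and score IT only by that positive label, leaving unlabelled cells unclassified. I'll compare the classes within each layer and state the conclusion for callosal IT neurons, since those are the ones we will have identified.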